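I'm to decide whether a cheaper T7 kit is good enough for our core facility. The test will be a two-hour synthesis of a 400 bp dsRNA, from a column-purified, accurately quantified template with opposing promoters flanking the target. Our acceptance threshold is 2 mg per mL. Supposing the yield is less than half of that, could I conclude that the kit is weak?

Dirty or underdosed template is the standard objection, but ours will be purified and measured.

The test does, however, make enzymes approach each other along one molecule. Where workers can block each other, output reflects congestion as well as their ability. These polymerases probably do interfere, and even a good kit can give under 1 mg per mL from this layout. I could reject a sound product for a fault in my template.

Outward-facing promoters, each transcribing a separate target copy, give around three to seven times more in vitro, so I'll test with those. I need direct repeats of the target, about 225 bp between the promoters, and three terminators at each outer end. Followed by RNase T1 trimming, terminators also give fewer apparent multimers than run-off. I'll run the new kit beside our current one on 250 fmol of backbone-linearized plasmid per 20 µL, treat with DNase and RNase T1, purify, and only then compare yields.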